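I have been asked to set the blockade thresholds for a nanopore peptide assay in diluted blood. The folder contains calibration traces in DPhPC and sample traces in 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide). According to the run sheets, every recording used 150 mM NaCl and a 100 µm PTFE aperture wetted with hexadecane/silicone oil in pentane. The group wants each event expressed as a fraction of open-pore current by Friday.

Silicone oil was used under the hybrids too. DPhPC tolerates it, but this blend reportedly leaks with it and seals with hexadecane alone. A leak would inflate my open-pore current and make fractional blockades look shallower. The evidence is only qualitative, so I need our own pore-free baselines: G = [I(V) − I(0)]/V, ideally below 0.1 nS. Before fixing thresholds, I will request both membrane types on silicone-free films pretreated with 4% v/v hexadecane in pentane. If only the hybrid baseline drops, that implicates the oil, and I will use the new recordings.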